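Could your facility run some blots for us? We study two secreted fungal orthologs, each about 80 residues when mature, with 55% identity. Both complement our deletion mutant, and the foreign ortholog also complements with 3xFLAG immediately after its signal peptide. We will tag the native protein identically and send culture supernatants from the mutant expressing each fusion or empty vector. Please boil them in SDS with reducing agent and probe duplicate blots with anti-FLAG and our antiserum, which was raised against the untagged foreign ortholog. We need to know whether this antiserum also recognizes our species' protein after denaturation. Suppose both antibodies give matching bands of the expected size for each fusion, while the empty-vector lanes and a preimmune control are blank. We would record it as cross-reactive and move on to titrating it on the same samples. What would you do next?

At 55% identity, two proteins of about 80 residues may or may not share a linear epitope, so cross-reactivity is plausible but has to rest on the blots. Both fusions carry 3xFLAG, a substantial addition to such a small protein, and antibodies against that tag would light up both regardless of their relatedness. The antiserum, however, was raised against the untagged ortholog. Immunization offered no FLAG sequence or tag junction to respond to, and the blank preimmune control argues against pre-existing antibodies that happen to bind them.

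Could the band be another fungal product? Animals often carry antibodies to fungal material, and small secreted proteins can run close together. Yet the empty-vector supernatant comes from the same mutant and is blank, while the antiserum band appears with the construct and matches the anti-FLAG band. The deletion background also means that no endogenous copy contributes signal. An unrelated protein would have to appear only on expression of the fusion, migrate with it and react only with immune serum, which is a strained explanation.

The tagged native protein has not been shown to complement, but its activity is irrelevant to recognition after boiling and reduction. It needs only to be secreted and retained on the membrane, and an anti-FLAG band of the expected size establishes both. Poor transfer of a small protein, or disruption of an epitope by the tag, could have explained a missing band. Neither accounts for a positive one.

What remains unknown is how well the antiserum binds. Only some of its antibodies may recognize the native sequence, so similar bands under generous loading would not show equal sensitivity or guarantee detection at natural abundance. The proposed record claims neither, and titration is the appropriate way to begin measuring sensitivity. An additional untagged construct would cost time while testing an explanation already made very unlikely.

The evidence would be strong. The antiserum should be recorded as cross-reactive with the denatured protein, and titration on the same samples should follow.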